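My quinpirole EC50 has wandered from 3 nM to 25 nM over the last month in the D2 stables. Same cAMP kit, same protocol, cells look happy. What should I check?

My first bet is falling D2 expression with passage, especially if the EC50 has crept steadily upwards. Quinpirole potency depends on receptor reserve, so healthy-looking cells can lose receptors and shift eightfold before maximal inhibition drops much. Thaw an early vial, confirm that the selection antibiotic is present and in date, and set a passage limit.

Next is the quinpirole, particularly if you've been using one stock all month. Make it fresh from powder, check that you used the hydrochloride's molecular weight, and freeze single-use aliquots protected from light. Prepare working dilutions on the day.

The third candidate is the cAMP stimulus, which becomes my favourite if the EC50 jumps around between runs. Stronger forskolin stimulation can make inhibition harder to achieve, and changes in cell number or IBMX, if you use it, can push the signal towards the flat end of the kit's standard curve. Count the cells, harvest at consistent confluence, and use forskolin at around its EC50 to EC80. Fit concentrations of cAMP interpolated from a fresh standard curve, because fitting the raw signal can distort potency.

Start with the data you already have. Plot pEC50, maximal inhibition and forskolin-only cAMP against date and passage. A gradual slide with weakening inhibition suggests receptor loss, while a sudden step suggests a new stock or a different lot of serum or kit. Then run current and early-passage cells on one plate, each with old and fresh quinpirole and a forskolin curve. Give the thawed cells a couple of passages to recover first. Whichever swap restores about 3 nM identifies the cause.

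If neither does, retitrate cell number and forskolin and try another kit lot. If the cells are responsible, radioligand binding will confirm a lower Bmax, and you should reclone if early vials also drift quickly. For future runs, a large frozen batch of assay-ready cells removes passage as a variable, though twofold to threefold scatter between days is still normal.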